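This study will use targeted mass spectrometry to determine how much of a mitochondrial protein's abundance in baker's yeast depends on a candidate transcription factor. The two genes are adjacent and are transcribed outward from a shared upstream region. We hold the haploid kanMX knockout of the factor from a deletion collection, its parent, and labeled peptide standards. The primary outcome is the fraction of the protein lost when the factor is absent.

Strain mapping will precede any analysis of peptide signals. Collection deletions reflect the annotation available at construction, and one that removes a neighbor's promoter or first codons can eliminate its protein without any regulatory link. Neither precise quantification nor replication distinguishes that from dependence.

We will align the construction primers' homology arms to the parent genome and treat all intervening DNA as absent. If records are incomplete, we will sequence both junctions. The interval will be compared with current coding and control features on both strands.

If it touches the target or its control region, the strain will be labeled a combined disruption and excluded from the primary outcome. Because the promoter's extent is uncertain, we will build and sequence two replacements within the factor's coding sequence, one starting just after the start codon and one deeper inside. Disagreement between them will prompt investigation of local effects or residual factor function.

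Using verified strains, we will calculate (parent − factor knockout) / (parent − target knockout) from linear abundances. Controls will include an unrelated kanMX strain and plasmid rescue with the factor alone.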